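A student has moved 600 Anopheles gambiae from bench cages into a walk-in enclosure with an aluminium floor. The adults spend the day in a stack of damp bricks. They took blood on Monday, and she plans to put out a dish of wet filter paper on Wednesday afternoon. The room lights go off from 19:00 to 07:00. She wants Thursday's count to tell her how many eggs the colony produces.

**What should she add to her plan?**
She should put the dish beside the bricks before dusk and aim a dim lamp at it all night, leaving the room's light cycle unchanged.

**Why is complete darkness a poor choice here?**
Females then often lay on the reflective floor, so the dish understates production. The metal probably resembles water, although that explanation is untested.

**How bright should the lamp be?**
No level is established. She should start with the faintest light that visibly picks out the dish, then check the floor for eggs on Thursday.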